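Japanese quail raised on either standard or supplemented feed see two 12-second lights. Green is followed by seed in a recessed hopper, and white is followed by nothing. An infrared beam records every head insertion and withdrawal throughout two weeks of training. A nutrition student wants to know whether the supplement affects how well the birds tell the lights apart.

Question 1. Why is time in the hopper insufficient?

One bird may hold its head inside during green, another may dip in repeatedly, and a third may simply get there earlier. All have learned, but time mainly credits the first. Birds may also change style with practice. Turning time into a ratio cannot retrieve learning expressed elsewhere.

Question 2. How should the student score the records?

For each trial, she calculates insertions, percentage time inside, and 12 seconds minus first-insertion latency. Trials without activity get three zeros. She sets a rule for birds already inside, such as treating their latency as zero.

Each bird gets its own three-column table, with one row per trial from both lights and every session. If discrimination appears late, she can use a later window shared by all birds. She subtracts each column's mean and divides by its standard deviation. Doing this separately by light or session would erase the differences she needs.

She then runs one principal component analysis per bird, without light labels, so the weights reflect that individual's behavior. Each trial scores PC1 = a × z(insertions) + b × z(time) + c × z(reversed latency), where a, b and c are the first component's loadings. She flips the sign if stronger approach scores lower.

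Question 3. How does she judge the supplement?

She averages PC1 by bird, light and session, then tests diet × light and diet × light × session in a mixed ANOVA. She also analyzes and reports all three raw measures, which retain overall response levels. Differences found only there suggest style, while differences surviving in PC1 better support altered discrimination.

The approach rests on one laboratory's rodent work, its false-positive rate is unknown, and individual weights make birds imperfectly comparable. She should inspect loadings and curves for drift and agreement with each bird's clearest measure, declaring a nonlearner only when every measure agrees.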